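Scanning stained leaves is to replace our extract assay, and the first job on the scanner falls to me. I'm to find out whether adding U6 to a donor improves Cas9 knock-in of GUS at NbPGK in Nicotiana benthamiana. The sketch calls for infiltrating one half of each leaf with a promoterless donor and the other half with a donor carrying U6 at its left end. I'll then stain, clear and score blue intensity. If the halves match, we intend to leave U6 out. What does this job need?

I need three patches per leaf, because the sketch omits the placement that works. In this leaf system, U6 at the donor's right end lifts reporter signal about fourfold, while at the left it adds nothing detectable. Matching halves would have me discard a useful promoter, however good the scanner.

I'll build one more donor, with U6 reversed at the right end, in the same Cas9 and guide vector. After two days I'll stain, stopping before saturation, and score both U6 patches against the promoterless patch. Across three independent experiments I expect the right end to win, and I'll advance the stronger donor.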